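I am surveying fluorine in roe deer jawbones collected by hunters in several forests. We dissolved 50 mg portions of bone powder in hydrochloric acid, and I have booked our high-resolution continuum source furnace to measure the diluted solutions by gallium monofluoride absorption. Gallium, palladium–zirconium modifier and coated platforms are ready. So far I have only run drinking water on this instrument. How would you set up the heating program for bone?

The usual instinct with bone is to vaporize hotter, which makes both of its main components interfere more. Phosphate's overlapping absorption grows, and by 1600 °C calcium can take away around a fifth of the signal, probably as CaF.

Aim for about 1300 °C, where excess gallium already forms GaF efficiently. Run a bone solution and a standard across 1000–1600 °C and choose a temperature just beyond their peak response. These figures are unproven for bone, so check recovery with and without matching calcium and phosphate, and dilute further if structured background lingers.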